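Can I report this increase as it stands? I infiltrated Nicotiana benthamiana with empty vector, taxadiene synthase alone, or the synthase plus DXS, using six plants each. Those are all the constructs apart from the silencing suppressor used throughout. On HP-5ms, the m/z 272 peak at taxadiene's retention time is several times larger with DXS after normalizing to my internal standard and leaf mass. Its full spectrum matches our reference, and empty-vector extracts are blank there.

Yes, you can quantify it in the usual way.

There is a known way to get a false taxadiene gain in this plant, but it comes from overexpressing HMG-CoA reductase (HMGR), especially the truncated form. That raises a native compound which elutes just ahead of taxadiene on HP-5ms and shares m/z 272, 257, 122 and 107. It gives itself away through extra ions at 218, 203, 175 and 147, and by appearing without the synthase.

None of your constructs encodes HMGR. DXS is the entry enzyme of the plastid methylerythritol phosphate pathway, which is the main supply for native taxadiene synthase, so a severalfold rise makes biological sense. Your spectrum also matches the reference, and you have no reason to redevelop the separation.

Divide each taxadiene area by the internal standard area and leaf mass, as you have done. Then divide the DXS group's mean by the synthase-only mean, and report that ratio with a confidence interval, treating each plant as one replicate. Use a taxadiene calibration curve if you also want absolute amounts.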